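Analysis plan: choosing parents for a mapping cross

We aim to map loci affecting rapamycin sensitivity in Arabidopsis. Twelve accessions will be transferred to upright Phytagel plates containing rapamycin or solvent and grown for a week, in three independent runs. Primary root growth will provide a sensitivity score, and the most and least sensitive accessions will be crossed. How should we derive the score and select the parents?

The score will be chosen after we inspect each accession's time course. In wild type on Phytagel, 10 µM rapamycin stops inhibiting roots after one or two days. If our accessions behave similarly, weekly totals will compress real differences, and we could select parents largely on noise.

All plates will contain 0.1% DMSO. We will mark tips at transfer and every day, then scan and measure each interval. Within each run, an accession's mean increment on drug will be divided by its own mean increment on solvent for the same day. Cumulative lengths will not be used for this step, since they carry early inhibition forward.

If the ratios are constant, or drop and remain low, the score will be total treated growth divided by total control growth.

If they return towards 1, we will report the curves and assess whether the early dips are large and repeatable enough to separate accessions. If they are not, we will postpone crossing. If they are, we will first try one window for all accessions, probably days one and two, define the trait as early rapamycin response, and cross the consistent extremes.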